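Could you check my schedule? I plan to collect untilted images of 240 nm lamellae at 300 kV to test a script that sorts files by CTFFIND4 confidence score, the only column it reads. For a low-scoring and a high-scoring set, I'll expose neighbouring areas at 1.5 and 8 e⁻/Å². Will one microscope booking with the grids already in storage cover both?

You are counting on exposure to improve a measurement made through a deep object, so I first asked what has to improve. Extra signal makes a pattern stand out from noise, but cannot restore detail lost where different depths disagree. On untilted lamellae, going from about 1 to 9 e⁻/Å² leaves the maximum fitted CTF resolution roughly unchanged. That limit tracks thickness, probably because a range of defocus values washes out the outer rings. Anyone needing finer fits should book time to try thinner milling.

Your script, however, reads only the score, and the score does rise with dose. Both sets may well fit to the same resolution without affecting your test at all. Keep the single booking, use the stored grids, and collect at 1.5 and 8 e⁻/Å² as planned.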